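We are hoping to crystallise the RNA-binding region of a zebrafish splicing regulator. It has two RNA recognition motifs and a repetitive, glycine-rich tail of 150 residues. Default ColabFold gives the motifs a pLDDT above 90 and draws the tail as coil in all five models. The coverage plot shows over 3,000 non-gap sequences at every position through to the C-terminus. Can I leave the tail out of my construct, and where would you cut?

The usual approach is to trim low-confidence coil, and its weakness is that repeats can look like coil simply because MMseqs2 aligned almost nothing to them. That situation calls for a Jackhmmer search before anything is discarded. Your tail, however, has thousands of sequences at every position. Missing coverage does not explain this prediction, and another search is unlikely to help, so go ahead and trim.

Keep both recognition motifs and the linker between them. Locate the last confidently predicted helix or strand of the second motif, and end the construct a few residues beyond it. Make one or two slightly longer versions as well, because small boundary changes can affect solubility and crystallisation.

Express them at small scale, and choose one that gives a single, symmetrical peak on size-exclusion chromatography. Confirm that it still binds its RNA before setting up screens.

In your write-up, give the depth and pLDDT for each region, and describe the tail as predicted to be disordered, since you have not measured its conformation.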